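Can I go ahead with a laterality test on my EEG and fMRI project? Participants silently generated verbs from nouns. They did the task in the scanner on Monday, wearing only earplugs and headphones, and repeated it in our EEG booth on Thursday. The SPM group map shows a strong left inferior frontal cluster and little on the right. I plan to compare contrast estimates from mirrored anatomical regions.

Yes, go ahead. One-sided maps deserve extra suspicion when EEG equipment is worn during scanning, because it can darken cortex enough for SPM's intensity mask to discard it. Your EEG was recorded on another day, so it cannot have affected the images, and there is no EEG-related dimming to correct.

After ordinary quality control, extract each person's mean contrast estimate from both regions and run a paired test. Report the left-minus-right difference with its confidence interval, since that direct comparison is what supports a claim of lateralisation.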